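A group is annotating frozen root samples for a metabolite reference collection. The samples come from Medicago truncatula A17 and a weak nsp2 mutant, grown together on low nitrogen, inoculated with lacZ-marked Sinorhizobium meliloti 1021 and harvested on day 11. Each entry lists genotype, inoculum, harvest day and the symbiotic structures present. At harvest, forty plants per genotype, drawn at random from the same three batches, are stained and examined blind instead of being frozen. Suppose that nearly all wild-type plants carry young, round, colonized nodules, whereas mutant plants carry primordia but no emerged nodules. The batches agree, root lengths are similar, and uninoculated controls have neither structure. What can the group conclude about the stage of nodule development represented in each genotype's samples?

The entries describe what was present on day 11, and the evidence comes from stained plants standing in for frozen ones. Both genotypes shared the growth conditions and inoculum, so unequal treatment is an unlikely source of the difference. Similar root lengths also argue against the mutant simply being a generally stunted plant.

At harvest, each plant went either to staining or to the freezer. A biased split could make the description wrong, but forty per genotype were drawn randomly from the same three batches, and the batches agree. The examined plants should therefore represent the frozen population well, without certifying each individual root.

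Under the microscope, a lateral root primordium might be taken for a nodule primordium. However, uninoculated roots also make lateral roots, and they showed neither scored structure, which makes that confusion unlikely. Blind scoring limits the influence of expectation. The lacZ stain supports colonization of the wild-type nodules, although it does not show nitrogen fixation, and the description does not establish whether the mutant primordia were colonized.

Had they kept growing, those primordia might have stayed arrested or emerged late, especially with a weak allele. That would matter for a claim about which step requires NSP2. Freezing ends development at day 11, however, so either future leaves the same material in the tube, and a later harvest would not alter these entries.

During extraction, the symbiotic structures will be mixed with surrounding root tissue, and wild-type roots may also contribute younger primordia. This affects how metabolite differences are interpreted, but a field listing structures present on roots makes no claim of tissue purity.

The group can annotate the A17 samples as roots bearing young, round, colonized nodules, and the weak nsp2 samples as roots bearing nodule primordia without emerged nodules, both at day 11 with the stated inoculum. The entries should note that staging came from randomly sampled companion plants. I am confident that the mutant samples represent the earlier stage at harvest, and no further experiment is needed.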